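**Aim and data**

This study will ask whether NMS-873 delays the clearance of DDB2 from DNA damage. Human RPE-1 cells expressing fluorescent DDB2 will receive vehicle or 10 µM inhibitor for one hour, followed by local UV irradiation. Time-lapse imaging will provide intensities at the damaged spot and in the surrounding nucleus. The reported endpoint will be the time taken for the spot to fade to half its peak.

**Design rationale**

Inhibitor pretreatment can mislead when the endpoint is stimulus-induced ubiquitylation, because NMS-873 can suppress that modification of DDB2 after UV. Findings vary among laboratories, so studies with that endpoint should compare vehicle and drug in both irradiated and unirradiated cells. Here the question is whether the compound delays clearance, and imaging answers it directly. A delay would be a real effect of the compound however it arose. Pretreatment will therefore proceed as designed.

**Analysis**

After background subtraction, enrichment will be calculated for each frame as spot intensity divided by the intensity of the surrounding nucleus, minus one. Each cell's curve will be scaled to its own peak, and the interval from peak to half-peak will be recorded. Cells that never reach half-peak will be retained as censored observations. Treatments will be compared with independent experiments as the unit of replication.

If clearance takes reliably longer with NMS-873 than with vehicle, we will conclude that the compound delays it. Otherwise, we will report that no delay was detected at this dose.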